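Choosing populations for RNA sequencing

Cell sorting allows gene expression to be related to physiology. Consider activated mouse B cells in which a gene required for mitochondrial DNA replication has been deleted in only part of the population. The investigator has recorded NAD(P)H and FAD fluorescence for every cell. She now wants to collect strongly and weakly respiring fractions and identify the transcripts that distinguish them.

Sorting gates must be validated before sequencing, because exchanging the two labels reverses every fold change. The obvious scheme assigns high FAD/(NAD(P)H+FAD) to strong respiration, since respiratory inhibitors promptly lower this ratio. Chronic replication defects, however, can prevent most of the NAD(P)H increase that accompanies activation. The high gate may then collect the very cells that respire least.

Begin with a pilot containing resting and stimulated samples from deleted and control cultures, matched for surface phenotype. The resting samples reveal whether a dim population has simply remained near its starting NAD(P)H level. Incubate portions for 45–60 minutes in the presence and absence of glucose, which can alter the separation, and choose one condition for sorting.

Next, collect trial fractions and challenge each with oligomycin, titrated around 10 µM. Follow median NAD(P)H until it stabilizes. An increase supports active respiration, while a high starting ratio with almost no increase points to deficiency.

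Because the pattern is inconsistent between laboratories, verify each fraction's oxygen uptake. Then sequence unchallenged cells collected through the validated gates.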